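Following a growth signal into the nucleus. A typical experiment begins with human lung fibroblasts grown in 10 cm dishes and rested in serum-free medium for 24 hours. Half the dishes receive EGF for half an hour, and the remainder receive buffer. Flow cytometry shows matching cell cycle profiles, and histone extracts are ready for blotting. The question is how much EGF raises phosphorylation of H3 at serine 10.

The answer depends chiefly on antibody choice. In such cells, the measurable gain is in H3 carrying both lysine-9 dimethylation and serine-10 phosphate. Many conventional S10ph antibodies cannot recognize this form and may register no response.

Make anti-H3K9me2S10ph the main probe, after showing that it binds the doubly modified peptide but neither singly modified nor unmodified peptides. Blot for conventional S10ph in parallel. For each mark, divide its ratio to total H3 by the average ratio in buffer-treated dishes. Not every laboratory sees this pattern, so check which form rises in yours.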